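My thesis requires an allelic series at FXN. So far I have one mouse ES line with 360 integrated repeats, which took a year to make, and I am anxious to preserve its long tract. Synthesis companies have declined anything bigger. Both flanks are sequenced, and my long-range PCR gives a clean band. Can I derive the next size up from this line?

Probably, and the tool to start with is wild-type Cas9. Caution might suggest a nickase, but nick-driven growth at C9orf72 does not predict growth at FXN. Electroporate ribonucleoprotein with a single guide cutting unique DNA roughly 15 bp from your repeat. About nine in ten clones should retain their length, while a few per hundred add upwards of a hundred copies. Pick 200–300, look for larger PCR bands, and verify them with long reads. Support is limited and reports conflict, so size an initial batch alongside untreated subclones.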